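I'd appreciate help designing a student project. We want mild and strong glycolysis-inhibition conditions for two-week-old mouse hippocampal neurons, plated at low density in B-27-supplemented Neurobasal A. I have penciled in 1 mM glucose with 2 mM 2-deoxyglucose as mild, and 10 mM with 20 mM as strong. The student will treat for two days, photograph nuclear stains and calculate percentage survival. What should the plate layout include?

Drop the labels "mild" and "strong," because you should expect the dilute mixture to kill more. At this ratio, 48-hour death increases as the concentrations decrease, while 10/20 mM causes no detectable excess. The supporting evidence is limited and fixes no threshold. The cause is unknown, though at 1 mM the low glucose itself could be responsible.

Make 10/20 mM the working condition. Include normal medium, and pair every mixture with wells containing the same glucose and mannitol replacing the 2-deoxyglucose. Those wells are needed, but their survival cannot vouch for the mixture. Have the student divide propidium iodide-positive by Hoechst-positive nuclei in independent preparations, with a second plate read at 96 hours. If the mannitol wells also show excess death, correct the medium first.

Reserve wells for NADH/NAD+ at two hours. A ratio below the matched control indirectly indicates inhibition in that exact mixture.

Keep 1/2 mM only as a toxicity comparison, and build the project on 10/20 mM once survival and inhibition are confirmed.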